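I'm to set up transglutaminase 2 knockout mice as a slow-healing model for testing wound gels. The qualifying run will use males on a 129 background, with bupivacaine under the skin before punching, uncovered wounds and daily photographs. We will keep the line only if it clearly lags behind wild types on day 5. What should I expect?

My standard of normal healing will be a mouse with a drug in its wound, and nothing in the plan shows what that drug does alone. A background treatment that mimics the effect of interest can use up the range needed to see it. DNA damage assays in airway cultures have this trouble: repair inhibitors added to reveal damage raise it in the controls too, leaving less room for a test chemical to register.

If the injection holds back my wild types, the knockouts will have less room to lag. I would underestimate their deficit and might discard a useful model.

Local bupivacaine can in fact slow closure for days after the numbness fades, and abolish a genotype gap although both groups get it. The final closure day may give no warning. So I could well see overlapping curves, but labs disagree on this and I need to check.

I'll randomise both genotypes to bupivacaine or saline in one run, with other pain relief agreed with the vet for all. I'll analyse days 0–5 separately, looking for slower wild types and a smaller gap under the drug. I won't judge the gene or the line until I've seen the saline curves.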